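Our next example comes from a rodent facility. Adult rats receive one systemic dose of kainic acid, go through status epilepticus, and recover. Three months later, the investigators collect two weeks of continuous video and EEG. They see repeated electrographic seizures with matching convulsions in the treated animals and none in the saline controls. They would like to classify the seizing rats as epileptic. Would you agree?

A hasty objection that leftover kainate explains these seizures would throw out a sound result. That worry belongs to cases such as injected zebrafish larvae, where most of the peak head level can persist for days, overlapping the recordings. There you need tissue measurements before saying "spontaneous." But look at our animals and our interval. Adult rats clear systemic kainate within days at most, and these had three months. So go ahead as usual: score the recordings blind, report seizure frequency per animal, and classify rats with recurrent unprovoked seizures as epileptic.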